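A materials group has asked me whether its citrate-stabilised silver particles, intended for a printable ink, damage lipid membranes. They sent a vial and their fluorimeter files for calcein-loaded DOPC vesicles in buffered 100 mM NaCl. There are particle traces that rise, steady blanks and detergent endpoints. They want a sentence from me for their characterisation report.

So far I can only write about this one buffer. The NaCl is there to balance the dye, but it could be taking part. Citrate gold makes these vesicles leak in saline, although it binds and bends them almost harmlessly in low salt. I cannot assume that silver behaves likewise, so I need to test it. The steady blanks are no help, since an effect requiring both ingredients vanishes when particles are omitted.

I will load a fresh batch with 50 mM calcein in 3 mM citrate and remove free dye on a size-exclusion column in buffered sucrose. Next I will match sucrose and NaCl media to the loading solution's measured osmolarity, with the same buffer and pH. Each gets a blank and a silver run at one particle-to-lipid ratio.

After adding Triton, I will calculate 100 × (F − Fblank)/(FTriton − Fblank) within each medium, and check whether silver quenches free calcein.

Release confined to NaCl means my sentence says "salt-dependent". Release in both means added salt is not needed. Neither outcome tells me how the particles bind.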